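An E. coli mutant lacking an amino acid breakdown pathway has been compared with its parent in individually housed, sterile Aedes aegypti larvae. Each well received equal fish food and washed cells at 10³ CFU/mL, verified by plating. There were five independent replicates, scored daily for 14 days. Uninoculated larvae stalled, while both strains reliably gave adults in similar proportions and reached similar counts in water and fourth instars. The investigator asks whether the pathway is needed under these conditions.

Begin with where the bacterial material in a well comes from. Ignoring turnover, it is the sum of the cells introduced and the cells subsequently built from the diet. If the starting density is N₀ and the later density is N, the share brought in from broth is roughly N₀/N, assuming similar cell sizes.

When N₀ is around 10⁸ CFU/mL, that imported material can be substantial. It probably supplies nutrients regardless of the deleted pathway, so equal adult yields would call for a retest with a small inoculum.

Here N₀ was 10³ CFU/mL, which is 100,000 times less, and the cells were washed. Growth to even 10⁶ CFU/mL would make the imported share only a thousandth. The bacteria therefore had to build their biomass from the fish food, and the ordinary comparison of mutant with parent is valid.

1. Confirm the controls. Sterile larvae stalled and the parent supported development, so the assay depended on bacteria. Similar viable counts give no sign of a growth or colonisation defect.
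2. Code each larva as adult or not adult at day 14, keeping separate tallies of deaths and stalled larvae.
3. Each larva gives a binary outcome, and larvae within a replicate share conditions. These facts lead to the binomial mixed model `adult ~ strain + (1 | replicate)`. One dose needs no dose term, and one comparison needs no multiplicity correction.
4. From the fitted probabilities, calculate the loss, D = p(parent) − p(mutant), and its 95% confidence interval.
5. Compare the upper limit with the smallest loss considered biologically meaningful, chosen independently of these results.

If the upper limit lies below that margin, report the pathway as dispensable for reaching adulthood by day 14 at 10³ CFU/mL on this fish food. If the interval still allows a meaningful loss, the estimate is too imprecise, and more replicates at the same dose are the right remedy.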